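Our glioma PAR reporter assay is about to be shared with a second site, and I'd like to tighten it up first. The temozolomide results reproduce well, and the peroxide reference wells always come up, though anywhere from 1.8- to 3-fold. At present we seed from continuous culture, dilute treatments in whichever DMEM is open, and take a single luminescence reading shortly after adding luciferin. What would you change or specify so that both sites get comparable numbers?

Specify the DMEM first. Some formulations contain 1 mM pyruvate, which destroys peroxide and could explain why your reference varies while temozolomide holds steady. Use one pyruvate-free formulation for dilution and treatment, with fixed serum content, and dilute peroxide immediately before use. Retitrate it once, since your usual dose may now hit harder. If yours is a split-luciferase sensor, peroxide above roughly 50 µM can suppress the light. The limit may differ in your cells, so run twofold steps from about 3 to 200 µM and set the reference on the rising part of the curve.

Next, fix the timing, because peroxide-induced PAR can change within minutes. For live cells, preload luciferin (typically 150 µg/mL) for 20 minutes at 37°C, take a baseline, add peroxide, and read every two minutes for 40 minutes. If you keep a single read, time it exactly from both additions. Keep your working temozolomide exposure.

Send both sites vials from one mycoplasma-tested frozen bank, with a limit of about ten passages. Specify seeding density and hours until treatment, since denser cultures clear peroxide faster, along with plate type, volumes and integration time.

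Compare fold change over same-plate vehicle, as raw counts won't transfer between readers, and include peroxide plus 1 µM olaparib as a specificity control.

Before real samples, have each site run both dose curves on three separate days and set acceptance limits from those. If only peroxide disagrees, check the stocks by absorbance at 240 nm. If both do, exchange cells and luciferin and check reader temperatures.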